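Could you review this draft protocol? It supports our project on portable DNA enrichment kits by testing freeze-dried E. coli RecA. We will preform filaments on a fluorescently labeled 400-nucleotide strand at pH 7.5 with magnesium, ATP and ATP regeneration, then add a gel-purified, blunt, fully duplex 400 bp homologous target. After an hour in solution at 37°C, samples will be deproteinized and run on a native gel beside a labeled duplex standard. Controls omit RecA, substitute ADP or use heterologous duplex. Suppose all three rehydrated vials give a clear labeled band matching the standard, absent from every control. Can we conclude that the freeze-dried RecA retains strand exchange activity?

A labeled band at the duplex position means that the labeled strand has acquired a complementary partner. The issue is whether it could have done so without RecA exchanging strands.

One route is simple annealing. Gel purification can partly denature DNA, leaving free complementary strands. However, the target is stated to be fully duplex, and any appreciable free complement would have an hour to anneal in the sample without RecA, which shows no band. Spontaneous invasion of a blunt 400 bp duplex at 37°C is negligible and is covered by the same control.

A second route is a nuclease in the protein preparation, which could resect the target and expose a complement. Ordinary exonucleases would also work in the ADP sample, which is negative. An ATP-dependent contaminant is conceivable, but it would have to unwind or remove one strand while sparing both its partner and the labeled probe. Degradation would tend to give shortened products or a smear, whereas the result is a clear band matching the standard. Carried-over drying excipients could promote annealing, but they too are present with ADP.

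The label and the workup could also affect mobility. Bound protein is removed before electrophoresis, the standard is itself labeled, and the heterologous control excludes a nonspecific shift or a folded form of the probe. Deproteinization might let some joint molecules finish branch migration, but those joints must first have been made by RecA pairing and exchanging strands. A 400 bp substrate is well within the length RecA can exchange with ATP and regeneration.

The product therefore depends on the protein, ATP and homology, has the expected size and appears with all three vials. The risk of an artifact is small, and the protocol can proceed as written. That result would support the conclusion that the freeze-dried RecA retains strand exchange activity.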